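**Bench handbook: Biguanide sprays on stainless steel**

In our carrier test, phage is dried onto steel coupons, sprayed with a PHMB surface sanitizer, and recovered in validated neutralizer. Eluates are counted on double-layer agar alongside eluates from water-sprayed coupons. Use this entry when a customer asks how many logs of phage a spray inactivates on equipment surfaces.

1. **Prepare separate coupons for 0, 2, 10, 20 and 30 minutes, in three independent runs.** PHMB can bind viable phages into clumps that plate as single units. One endpoint would count this as kill, and neutralizer controls, which lack active sanitizer, would still pass.
2. **Elute, mix and hold every sample identically.** Uneven recovery also makes titers jump.
3. **Plate every tenfold dilution, going beyond the first expected blank.** Clumps may separate as they are diluted.
4. **Compare titers across dilutions and times.** This is the essential step. Dilution-corrected titers should agree within counting error, and later coupons should not exceed earlier ones by more than water-treated coupons vary.
5. **Withhold the log reduction if either comparison repeatedly fails.** Averaging conceals the warning. Record suspected aggregation, with the highest well-supported titer at or after the label time as minimum survival.
6. **Otherwise, report log₁₀(control ÷ treated) as a reduction in recovered plaque-forming units.** Stable clumps can escape both comparisons, and the size of the bias is unknown.
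7. **Request electron microscopy of treated and control phage before claiming destruction.** Intact clusters suggest aggregation, while empty heads and broken tails show damage.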